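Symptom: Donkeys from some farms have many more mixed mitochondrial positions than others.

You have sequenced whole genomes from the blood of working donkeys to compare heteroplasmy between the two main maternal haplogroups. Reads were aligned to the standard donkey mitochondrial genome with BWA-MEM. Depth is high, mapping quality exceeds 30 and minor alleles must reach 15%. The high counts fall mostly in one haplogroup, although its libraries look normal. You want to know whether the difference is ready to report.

Likely cause: The high-scoring haplogroup is farther from your reference. That distance can substantially inflate mixed calls, and your filters do not prevent it. Loss of true reads may give nuclear mitochondrial copies more weight, although this mechanism is untested.

Fix: Recount each donkey against a reference from its own haplogroup before discarding any.

1. Confirm haplogroups with a coding-region tree.
2. Select a complete sequence near each haplogroup's root, free of gaps, nonsense variants, clustered reversions and excess private mutations.
3. Align all animals to each sequence in separate, identically configured runs.
4. Within each haplogroup, compare mixed and missing coding counts between references by rank test. Bias is indicated when both fare worse on the other's sequence.
5. Repeat the haplogroup comparison on matched alignments, with and without animals above the upper quartile plus 1.5 interquartile ranges.

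If high counts persist: Consider contamination or nuclear copies. This fix rests on limited evidence without independently validated calls, and a gap that closes does not establish equal true heteroplasmy.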